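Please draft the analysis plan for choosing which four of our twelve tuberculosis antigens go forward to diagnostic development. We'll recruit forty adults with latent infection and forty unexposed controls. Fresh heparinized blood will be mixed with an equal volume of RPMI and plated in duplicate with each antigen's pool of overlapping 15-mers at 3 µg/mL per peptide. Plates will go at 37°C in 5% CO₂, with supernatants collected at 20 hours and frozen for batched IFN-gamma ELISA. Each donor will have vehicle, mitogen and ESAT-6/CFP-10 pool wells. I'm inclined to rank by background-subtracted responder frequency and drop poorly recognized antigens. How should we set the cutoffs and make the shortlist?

If I rank on responder frequency alone, I risk rewarding the wrong antigens. One shared with BCG or environmental mycobacteria could score well in infected donors while also stimulating controls. My top four could also all detect the same people, making three of them redundant. The first problem depends on which antigens are conserved, but the second seems quite likely, because strong responders often recognize several.

Could the assay itself make me drop a good candidate? Twenty hours favours effector responses and may miss those that need days of expansion, but I want an overnight diagnostic, so that is a fair filter. Overlapping 15-mers at this concentration should stimulate CD4 cells adequately, and the vehicle and mitogen wells will expose high background or unresponsive blood. I see no reason to alter the culture, although dilution means I can't borrow a commercial positivity threshold.

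Some limits will remain. If my infected donors were identified by an ESAT-6/CFP-10 test, that pool will look almost perfect by construction, so I can use it as a benchmark but cannot show that anything beats it. With forty donors, a frequency near 50% is uncertain by about fifteen percentage points, and cutoffs fitted to these controls will flatter specificity. The shortlist will therefore be provisional.

I'll run the assay as planned, average duplicates, subtract vehicle and exclude donors whose mitogen control fails. Each antigen's cutoff will be the second-highest control value or the ELISA's quantification limit, whichever is greater, with responses required to exceed it. That makes cross-reactive antigens pay through a higher threshold. I'll then compare all 495 four-antigen combinations, counting a donor as positive if any member is positive, and take forward the set that detects the most infected donors with no more than two controls positive, breaking ties by median response above cutoff.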